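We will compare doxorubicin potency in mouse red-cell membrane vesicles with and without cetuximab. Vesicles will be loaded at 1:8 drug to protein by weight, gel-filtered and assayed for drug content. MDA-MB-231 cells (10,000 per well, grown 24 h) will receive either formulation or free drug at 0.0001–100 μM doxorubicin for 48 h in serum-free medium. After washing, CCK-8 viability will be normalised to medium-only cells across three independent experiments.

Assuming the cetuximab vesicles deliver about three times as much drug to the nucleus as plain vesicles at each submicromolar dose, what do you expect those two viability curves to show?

From the cell's side, the experiment begins with serum withdrawal and the arrival of vesicles. Over the following hours, vesicles bind and enter, doxorubicin escapes to the nucleus, and topoisomerase II damage accumulates. Arrest and death follow over one to two days, so 48 hours is long enough for a delivery difference to affect the CCK-8 signal.

The cell also encounters membrane and cetuximab, which might reduce viability independently of the drug. At the stated loading ratio, 1 μM doxorubicin accompanies roughly 5 μg/mL of vesicle protein, or somewhat more if loading is incomplete. Red-cell membrane is unlikely to be harmful at that level. MDA-MB-231 cells express EGFR but carry activating KRAS and BRAF mutations downstream, so receptor blockade has little effect on their growth, and no immune effectors or complement are present. The carrier would need to suppress viability by tens of percent to rival a threefold delivery gain, which is unlikely at submicromolar doses. At 100 μM, protein reaches roughly 0.5 mg/mL, but the drug should already dominate there.

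Serum withdrawal also slows division, which can reduce doxorubicin sensitivity. However, these cells generally tolerate two days without serum, and both formulations and the reference wells share that condition. It may move both midpoints upwards, but it should not erase the difference in DNA damage.

The cetuximab curve should therefore lie to the left of the plain-vesicle curve by about threefold, or half a log unit, wherever submicromolar doses produce a response. For example, 0.2 μM in cetuximab vesicles should act like about 0.6 μM in plain vesicles. Both curves should sit near 100% at the lowest doses, separate through the falling region and converge at low viability at the highest doses. The IC50 should be about one third as large if both midpoints are submicromolar, while above that range the advantage may narrow as receptor-mediated uptake saturates.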